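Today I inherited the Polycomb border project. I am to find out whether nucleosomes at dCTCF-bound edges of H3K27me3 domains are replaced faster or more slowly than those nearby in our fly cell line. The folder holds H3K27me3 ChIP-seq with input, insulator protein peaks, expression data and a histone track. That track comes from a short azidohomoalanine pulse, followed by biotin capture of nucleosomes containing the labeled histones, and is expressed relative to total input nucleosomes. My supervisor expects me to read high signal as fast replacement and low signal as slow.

A histone track reports turnover only as far as it reflects new histones arriving. H3.3 abundance also depends on which variant gets deposited and how long it stays, and at dCTCF-bound edges low-salt H3.3 can peak where replacement is locally slow. Had I been given H3.3, I could not have read the direction from it.

My track, though, comes from azidohomoalanine incorporated during the pulse, so it measures newly made histones directly. I can read it just as my supervisor expects.

First I will place the edges, counting input-normalized H3K27me3 in 200 bp bins. With L and R as the mean signals to the left and right, floored above zero, the score is T = (L − R)/√min(L, R). I will find candidates with 4 kb flanks and a threshold from randomly resampled bins, then pick the bin in each that maximizes |T(4 kb) × T(600 bp)|. A single cell line should give sharp enough transitions.

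Next I will flip the edges so that the silenced side is always on the left, and confirm that expression is higher on the right.

Then I will sort them by the proteins bound within 1 kb, keeping dCTCF sites elsewhere in the genome as a comparison. GAGA factor sites should show elevated labeling, which will tell me that the capture worked.

For each group I will average the track and compare the first several hundred base pairs on the active side with the flanks. The signal is already relative to input nucleosomes, which accounts for occupancy, but I will plot that input alongside it to see where coverage is thin.

A rise will mean faster replacement, and a dip will mean slower replacement. I will report whichever appears as a class average for this line, without claims about single edges or what creates them.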